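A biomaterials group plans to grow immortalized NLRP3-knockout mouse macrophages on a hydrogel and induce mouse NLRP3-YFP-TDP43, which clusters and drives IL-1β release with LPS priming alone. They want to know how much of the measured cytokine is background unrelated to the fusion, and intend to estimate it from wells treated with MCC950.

This fusion clusters and signals without a trigger, and in this cell line it resists MCC950.

Assume that fusion output F and background B add, and that the drug leaves B unchanged. Vehicle wells read F + B. Blocking a fraction f gives (1 − f)F + B. For MCC950, f is near zero, so fusion output masquerades as background.

CY-09 raises f dose-dependently, although incomplete inhibition still overestimates B. Use 1.56–6.25 µM, 30 minutes before LPS and inducer, at a dose sparing a trimerized pyrin domain control, and report the remainder as an upper bound on background.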